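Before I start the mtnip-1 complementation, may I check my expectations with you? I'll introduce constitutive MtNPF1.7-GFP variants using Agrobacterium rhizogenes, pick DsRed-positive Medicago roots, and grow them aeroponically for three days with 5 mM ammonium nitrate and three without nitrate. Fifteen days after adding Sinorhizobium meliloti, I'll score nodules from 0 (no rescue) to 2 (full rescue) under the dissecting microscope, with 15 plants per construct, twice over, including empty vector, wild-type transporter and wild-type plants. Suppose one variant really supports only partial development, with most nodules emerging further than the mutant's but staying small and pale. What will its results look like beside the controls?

Consider what a transformed root experiences. It spends three days well supplied with nitrogen, which discourages nodulation, and then three days drawing down its reserves. Carryover would have to suppress nodules for much of the following fifteen days to hide rescue. That is unlikely in aeroponics, where little solution clings to the root, provided the replacement medium also lacks ammonium. Once rhizobia arrive, the root starts infection and cortical divisions within days, and normal nodules are usually elongating and pink by two weeks. A partly rescued nodule therefore has time to emerge and fall visibly behind.

The other concern is that scoring by eye on three levels could blur the difference. To change the answer, it would have to confuse most of these nodules with either barely emerged mutant bumps or elongated pink ones. Your variant differs from the first in emergence and from the second in size and colour, all readily visible under a dissecting microscope. Borderline calls and expression differences between independent roots will add scatter, but should not move the whole group to an extreme.

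Expect the variant to score mostly 1, with an average near 1 and perhaps a few 0s and 2s. Empty-vector roots should sit near 0, with arrested, often brownish bumps, while the wild-type transporter should approach the wild-type plants near 2, with somewhat more spread. You can read that as partial rescue of nodule development, although a score of 1 does not mean half the transport activity or nitrogen fixation.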